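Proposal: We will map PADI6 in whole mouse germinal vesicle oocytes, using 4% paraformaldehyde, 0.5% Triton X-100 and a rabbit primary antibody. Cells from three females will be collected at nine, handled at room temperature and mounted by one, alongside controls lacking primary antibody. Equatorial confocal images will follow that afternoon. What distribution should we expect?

Review: Stray secondary antibody is the obvious concern, but your controls would expose it.

I also looked for idle time between preservation and labelling, since an incompletely stabilised specimen goes on changing. In paraformaldehyde-fixed oocytes, a night in primary antibody, or in buffer beforehand, can give PADI6 a false cortical ring, probably because the protein moves. Laboratories differ on this, so anyone with such a delay should check against promptly stained cells.

That artefact needs a long wait, however, and your entire procedure takes four hours. Expect signal throughout the cytoplasm, with cortex and interior about equally bright once the nucleus is excluded. Your timetable accommodates 30 minutes each for fixation and permeabilisation, an hour in each antibody at room temperature, and the washes. Proceed as written.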